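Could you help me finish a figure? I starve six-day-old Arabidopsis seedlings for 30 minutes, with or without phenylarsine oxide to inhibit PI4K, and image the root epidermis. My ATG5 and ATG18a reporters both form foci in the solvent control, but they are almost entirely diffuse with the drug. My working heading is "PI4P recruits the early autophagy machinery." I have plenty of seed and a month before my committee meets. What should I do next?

For now, change the heading to "Phenylarsine oxide prevents detectable ATG5 and ATG18a foci." Your reporters could still be bound, or even piling up, on membranes too small and dispersed to stand out. You would then be blaming recruitment for a failure that comes later.

Spend most of the month on fractionation. Use the same lines, age, dose and 30-minute treatment, and harvest roots from fed, starved solvent-treated, and starved drug-treated seedlings. Homogenize them in chilled sucrose buffer, leaving out detergent so that membranes survive. Remove debris with two 15-minute spins at 1,600 × g. Put aside some total lysate, then collect membranes for 20 minutes at 137,000 × g.

Probe the total, soluble and pellet samples for ATG12–ATG5, ATG18a and, if possible, ATG4. Check the totals for lost protein or conjugate. Use PIP2;7 as your membrane marker and UGPase as your soluble marker. Divide each pellet band by its PIP2;7 signal, then divide the drug value by the solvent value from the same experiment.

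Measure lipidation separately on a 13% gel containing 6 M urea, with an atg5 null lane to identify ATG8–PE by its absence. Keep your early harvest, because turnover depletes that band later. A time course with and without concanamycin A will help show whether less is made or more is destroyed.

If the early proteins leave the pellet while totals hold, you can argue for impaired recruitment or retention. If they stay or rise while ATG8–PE drops, place the likely block after membrane association and no later than lipidation. If neither drops, consider an assembly defect that spares lipidation.

Add a flotation or detergent control, since aggregates also sediment. Locating the proteins on phagophores would take something like immunoelectron microscopy. Your drug has other targets too, so confirm that the roots are alive and that a PI4P reporter responds. Evidence for retention after PI4K inhibition rests on the drug alone, which makes repeating the fractionation in a kinase knockdown worthwhile.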